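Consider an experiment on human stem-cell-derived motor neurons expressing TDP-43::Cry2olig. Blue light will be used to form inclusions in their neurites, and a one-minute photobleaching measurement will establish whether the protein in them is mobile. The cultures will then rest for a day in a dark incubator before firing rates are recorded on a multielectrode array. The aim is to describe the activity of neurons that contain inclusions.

Immobile inclusions need not last. In worm neurites, this fusion forms inclusions that show no photobleaching recovery through six hours of darkness but disappear by about twelve. Findings vary among laboratories, and those times may not transfer to human neurons. Using separate wells and identical imaging settings, count inclusions per fixed neurite length at lights-off, 6, 12 and 24 hours later, and when recording would end, alongside unlit cultures. Begin recording as illumination stops, and permit a rest only if counts stay well above unlit levels through the recording's end.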